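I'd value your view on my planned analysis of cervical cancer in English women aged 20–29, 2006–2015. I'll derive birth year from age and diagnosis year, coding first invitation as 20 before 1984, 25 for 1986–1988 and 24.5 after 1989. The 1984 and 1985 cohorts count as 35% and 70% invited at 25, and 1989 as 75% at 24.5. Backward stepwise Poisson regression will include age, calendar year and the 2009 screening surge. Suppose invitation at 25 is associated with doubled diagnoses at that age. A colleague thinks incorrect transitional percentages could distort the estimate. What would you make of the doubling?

My first reading is that the doubling reflects cancers being found at the first screen. Women who were not invited at 20 reach 25 with a pool of small, symptomless cancers, and screening concentrates their diagnoses into that year of age.

Could the transitional percentages undo that? They would need to supply much of the information behind the estimate, and be badly wrong. But women born before 1984 and those born in 1986–1988 give you a contrast at age 25 that does not use those percentages at all. Suppose the true figure for 1984 were 50% instead of 35%. With a real doubling, that cohort's rate would be roughly 1.5 times baseline instead of 1.35, a discrepancy of about 11% in one cohort. Errors of similar size for 1985 and 1989 would also nudge the coefficient, but could hardly manufacture a twofold effect. The 1984 cohort does turn 25 around the 2009 surge, but that surge affected other ages too, which helps the model separate them. Refitting without the three transitional cohorts would show your colleague how much they contribute, and I would expect only a modest shift.

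So the first reading holds. Invitation at 25 is associated with about twice as many diagnoses at that age, most plausibly through detection of prevalent disease. That is a finding about when cancers are diagnosed, and does not imply that later invitation doubles a woman's overall risk.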